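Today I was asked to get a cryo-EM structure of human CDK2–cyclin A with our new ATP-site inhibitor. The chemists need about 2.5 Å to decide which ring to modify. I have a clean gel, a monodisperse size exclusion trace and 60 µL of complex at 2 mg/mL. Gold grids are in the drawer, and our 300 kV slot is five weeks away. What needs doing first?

I need to order peptide. Complexes in this family can show extreme preferred orientation however well they behave in solution, and more copies of one view will not place a ring. The lysine-rich, 21-residue additive resembling the start of cyclin B1 can bring maps near 2.3 Å within reach using dilute protein.

My mixture will be 0.4 mg/mL complex, inhibitor and 200 µM peptide, assembled on ice. I will apply 4 µL per grid at 5 °C and 100% humidity, blot for 1–2 seconds and plunge. A second tube gets no peptide, because neither the size of the benefit nor the best dose is established.

Could I just tilt on the day? One view tilted by θ covers sin θ of Fourier space, so even 40° leaves about a third empty.

Well before our slot, then, I will refine 500 or more movies from each tube in 3D and compare angle plots and directional resolution. Only a well-covered, streak-free grid goes forward. Before the chemists see a model, I will check leftover density for bound additive.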